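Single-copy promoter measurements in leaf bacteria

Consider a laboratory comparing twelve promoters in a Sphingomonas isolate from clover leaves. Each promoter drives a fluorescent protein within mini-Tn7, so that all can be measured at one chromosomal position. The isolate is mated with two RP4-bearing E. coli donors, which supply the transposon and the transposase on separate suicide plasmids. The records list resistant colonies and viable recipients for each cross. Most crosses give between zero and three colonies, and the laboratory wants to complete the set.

Such counts arise because a colony requires two nonreplicating plasmids to reach one cell, and transposition must occur before they are lost. In some Alphaproteobacteria this is so rare that empty plates say little about the construct.

The first remedy is a fourth strain carrying an RP4 helper, such as pEVS104. For unknown reasons, it can raise recovery even when both donors encode transfer functions. All three E. coli strains should require diaminopimelate (DAP). Combine washed cultures at OD600 3, using 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet, mate on DAP agar for four hours at 30°C, and select without DAP. Confirm junctions by PCR.

A second remedy is to establish a pBBR1 plasmid constitutively expressing tnsABCD in the recipient before mating, then cure it from integrants by unselected growth. This substantially helps Rhodobacter sphaeroides, but is unproven elsewhere. Because evidence for both remedies is limited, test them in a new isolate by comparing resistant CFU per viable recipient.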